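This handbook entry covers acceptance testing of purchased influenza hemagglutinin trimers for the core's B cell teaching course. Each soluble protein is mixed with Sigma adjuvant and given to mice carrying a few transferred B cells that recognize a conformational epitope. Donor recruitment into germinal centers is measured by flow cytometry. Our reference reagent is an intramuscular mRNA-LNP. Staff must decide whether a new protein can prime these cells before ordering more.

1. Pilot the protein intraperitoneally, with a separate intramuscular group as a route control. Copying only the reference's route risks rejecting a usable reagent, because a soluble trimer can be nearly inactive in muscle yet prime through the peritoneum. Evidence is limited to one HIV Env formulation, so hemagglutinin needs both routes tested.
2. Immunize a day after transfer, holding the protein dose constant so that it cannot explain a difference. A starting intraperitoneal recipe is 10 μg in 100 μL of PBS plus 100 μL of adjuvant, mixed for at least 25 minutes. Observe approved muscle volumes.
3. Harvest on days 8 and 13. Take spleen after abdominal dosing and inguinal nodes after thigh dosing, because responses develop where antigen travels.
4. Record the donor percentage of germinal center B cells, checking antigen and epitope-knockout probes. Host cells may respond even to damaged protein.
5. Before rejecting a product, measure epitope-specific IgG and run an intraperitoneal control with about 100 precursors per million. These checks help expose missed responses and overly scarce precursors.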